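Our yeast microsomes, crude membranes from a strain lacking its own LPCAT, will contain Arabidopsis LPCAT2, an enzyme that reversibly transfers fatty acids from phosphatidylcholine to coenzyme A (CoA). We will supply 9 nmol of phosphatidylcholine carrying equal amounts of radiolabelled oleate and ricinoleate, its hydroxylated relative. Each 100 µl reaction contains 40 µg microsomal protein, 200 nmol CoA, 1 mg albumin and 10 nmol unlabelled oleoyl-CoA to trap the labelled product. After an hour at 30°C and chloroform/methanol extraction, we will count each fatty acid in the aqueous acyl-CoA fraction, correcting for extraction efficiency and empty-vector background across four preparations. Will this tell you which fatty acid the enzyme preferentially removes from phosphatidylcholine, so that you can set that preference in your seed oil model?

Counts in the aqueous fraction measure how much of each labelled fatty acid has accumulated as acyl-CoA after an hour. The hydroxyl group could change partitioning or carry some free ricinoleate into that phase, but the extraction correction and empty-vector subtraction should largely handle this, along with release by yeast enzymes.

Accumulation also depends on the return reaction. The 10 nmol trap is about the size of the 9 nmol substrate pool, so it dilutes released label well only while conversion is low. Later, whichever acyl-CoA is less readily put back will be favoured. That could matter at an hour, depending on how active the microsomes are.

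Accumulation also requires the product to survive. These are crude membranes, so what else might consume an acyl-CoA during that hour? A yeast thioesterase would release free fatty acid, which mostly partitions into chloroform and goes uncounted. Background subtraction cannot restore it, because the control lacks the LPCAT that makes the product. Two chemically different chains need not be lost equally.

Reasoning gives me that suspicion, while its direction and size come only from experimental findings, which are so far limited. Ricinoleoyl-CoA is hydrolysed far faster and gets little protection from albumin, so almost all the ricinoleate removed appears as free acid. Oleate can then seem preferred even when it is not. Adding each acyl-CoA to empty-vector microsomes under assay conditions would show how much survives.

I would not take the preference from this readout, and am confident of that. Keep both phases, count the free acids after thin-layer chromatography, and use each chain's background-corrected total of free acid plus acyl-CoA. Work at low conversion, and include excess DTNB in one control to scavenge CoA and distinguish transfer from phospholipase activity.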